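One clean radioactive spot looks like proof of a pure product, but it can mislead. When a phosphate-labelled lipid is digested with a bee venom enzyme, some product can shed its phosphate, probably because a second enzyme contaminates the first. The resulting lipid remains in the extract, unlabelled and unseen.

Protein gels can deceive more directly. A bulky tag intended to detect extra sulfur can make linked subunits appear separate, probably by snapping the sulfur bridge between them. Here the by-product is visible, and is mistaken for the original. In both cases, the analyst's own treatment has rewritten the mixture.

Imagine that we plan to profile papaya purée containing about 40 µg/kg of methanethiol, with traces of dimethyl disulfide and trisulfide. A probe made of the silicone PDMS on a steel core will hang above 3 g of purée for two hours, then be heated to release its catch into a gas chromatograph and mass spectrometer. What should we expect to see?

Once more, a changeable molecule passes through a step presumed harmless, and may leave as something else. Methanethiol could vanish from view like the unlabelled lipid, while its oxidation products pose as native, like the separated subunits. Be prepared for little or no thiol, and perhaps too much trisulfide.

Steel-cored probes can miss methanethiol completely, and a carbon-containing coating is no guarantee of rescue. The metal's role is unproven and experience varies among laboratories, so add methanethiol by itself to purée, near 10 µg/kg, and see whether it returns as thiol or as polysulfides. An arrangement that can capture all three compounds is a thin extraction film with one glass-jacketed PDMS stir bar. Hang both above unstirred purée for 150 minutes at 40 °C, then desorb them in a single tube.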